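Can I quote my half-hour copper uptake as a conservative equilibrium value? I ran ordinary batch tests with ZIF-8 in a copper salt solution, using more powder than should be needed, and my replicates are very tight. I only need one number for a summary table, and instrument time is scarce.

No, because it could be too high. ZIF-8 can take copper up rapidly, then return some as the framework transforms, leaving uptake roughly 20–25% lower. Extra powder and tight replicates do not exclude this. Published experience is mixed, so check your system. Filter samples frequently over the first two hours, then at 6 and 24 hours, and see whether dissolved copper rebounds. Once several late readings agree, multiply their drop from the starting concentration by volume over initial sorbent mass. Until then, label your number "uptake at 30 minutes."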